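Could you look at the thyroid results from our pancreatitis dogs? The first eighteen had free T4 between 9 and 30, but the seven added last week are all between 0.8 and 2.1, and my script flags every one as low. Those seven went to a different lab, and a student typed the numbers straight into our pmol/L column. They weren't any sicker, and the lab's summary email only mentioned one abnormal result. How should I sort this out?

Those seven are almost certainly in ng/dL. For free T4, 1 ng/dL is 12.87 pmol/L, so 0.8 to 2.1 becomes about 10.3 to 27.0 pmol/L, which sits within the spread of your first eighteen. It also fits with the dogs being no sicker and the lab mentioning only one abnormality.

Get the full reports before editing anything, and confirm the units, the reference interval and that the test was free T4. That last point matters because total T4 in micrograms per decilitre gives very similar numbers and can't be converted to free T4. Check all seven entries against the reports while you have them open. The abnormal result may be the 0.8 falling just below that lab's limit, but see which dog and analyte they actually flagged.

Keep the values as reported, and add columns for unit, lab, method and reference limits. Have the script calculate pmol/L in a separate column, so that nobody converts twice, and flag each dog against its own lab's interval in matching units. Your flags should then agree with the lab's. Rerun any summaries or exclusions made since last week.

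Also ask whether both labs use equilibrium dialysis. Direct immunoassays often read lower than dialysis in sick dogs, and converting units won't remove that difference. If the methods match, I'd pool the results and check that the conclusions hold without the seven. If they differ, the cleanest solution is to send frozen serum from those seven to the original lab. Without spare serum, report the two sets separately or include lab as a covariate, bearing in mind that seven dogs will give only a rough adjustment.

To catch this next time, make the unit a required entry and have the script warn you when a whole batch falls outside the reference interval.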